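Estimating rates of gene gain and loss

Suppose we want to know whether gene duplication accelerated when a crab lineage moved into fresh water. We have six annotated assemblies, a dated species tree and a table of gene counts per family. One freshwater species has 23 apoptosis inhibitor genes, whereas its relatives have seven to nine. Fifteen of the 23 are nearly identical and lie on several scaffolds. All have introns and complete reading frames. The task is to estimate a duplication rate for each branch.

The usual first move is to fit a birth-death model to the table. That treats every entry as a host gene. However, a large integrated DNA virus can carry a host-like gene, introns included, which is annotated once per viral copy. The model would read those copies as a burst of host duplication.

Establish what was repeated before fitting anything. Align the flanks of the fifteen loci. If similarity continues through neighboring genes, collect genomic BLASTN matches and extend their consensus to both termini, allowing for hundreds of kilobases. Search its predicted proteins with profiles for viral polymerase, capsid and envelope proteins.

Map the consensus back and divide the total nonoverlapping matched length by the consensus length. This estimates element copy number, which should be close to half the number of element-host junctions. A value near fifteen is suggestive, but confirm that each gene lies inside the element.

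Screen all six species, since viral loads can differ greatly among relatives. List virus-borne genes and unresolved fragments separately, check the remainder for allelism, and fit the model to host counts only.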